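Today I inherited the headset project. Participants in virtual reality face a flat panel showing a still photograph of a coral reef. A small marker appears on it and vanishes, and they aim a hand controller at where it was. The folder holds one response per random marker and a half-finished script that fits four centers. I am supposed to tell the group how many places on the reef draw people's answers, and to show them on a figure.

The controller is new to me, but this is still memory for one dot on a static image. The script will return four centers however many exist, and it will collapse ridges into points. Moving them to the panel's corners would test nothing about the count. If I use that fit at all, I must say its count was imposed and may be low.

I need the whole density, and single responses are too noisy, so I will let shared biases build up through serial reproduction.

1. I will begin about 500 chains at uniformly random positions.
2. Each trial will have one second of viewing and one of delay, with the panel randomly displaced before the response.
3. Each answer, in image coordinates, will become the marker for somebody new to that chain. After about 20 iterations I will compare successive distributions and continue if they still differ.
4. I will smooth the endpoints with Gaussians of 0.04 image size, checking that against the spread within chains. For finer detail I can average one Gaussian per chain, using its mean and its covariance plus λ²I, with λ around 0.015 to 0.02.
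5. I will record each region's location, strength and elongation, counting those that survive halving the chains and changing the kernel. I expect graded patches near coral edges and tips.

Could something else produce the clusters? Random filler trials should leave the map alone if there is no carryover. Chains run within individuals will check whether people share a prior. Unbiased answers also collect where noise is low, so I will test whether neighboring errors align beyond chance, and measure precision with same-or-shifted judgments on a grid. I have no validation for this controller, so I will also check aiming at visible markers.

The caption will describe a group map and give exposure, contrast, image noise and smoothing, since the count can depend on them.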